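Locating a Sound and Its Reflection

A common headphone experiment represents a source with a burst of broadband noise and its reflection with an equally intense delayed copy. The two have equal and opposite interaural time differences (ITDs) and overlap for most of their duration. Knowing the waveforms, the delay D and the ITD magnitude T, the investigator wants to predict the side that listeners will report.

Begin by plotting 2|cos(πf(D+T))| for the lead-side ear and 2|cos(πf(D−T))| for the other, over all stimulus frequencies f. When D equals T, the lag-side ear is never weaker, and the image moves toward it. At longer delays the curves cross repeatedly, and the lead prevails. Reading levels only at 500–750 Hz can therefore give the wrong side.

Long-term phase looks neutral because it merges envelope rises, which tend to favor the lead, with falls, which favor the lag. To model an emphasis on rises, take these steps.

1. Filter each ear's summed signal into gammatone bands from 0.2 to 1.5 kHz.
2. Obtain Hilbert envelopes and phases, and calculate ITD as the interaural phase difference divided by 2πf.
3. Convert each envelope derivative to a z-score using its overlap mean and standard deviation.
4. Multiply the two ears' values of 1/(1+exp(−z)).
5. Average the resulting weighted ITD histograms across bands and about 100 noises, and inspect their shift and skew.

The mechanism is unproven and the evidence is narrow, so pilot ITDs other than 0.25 ms and delays near the reversal. Beyond roughly 4 ms, allow reports of two images.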